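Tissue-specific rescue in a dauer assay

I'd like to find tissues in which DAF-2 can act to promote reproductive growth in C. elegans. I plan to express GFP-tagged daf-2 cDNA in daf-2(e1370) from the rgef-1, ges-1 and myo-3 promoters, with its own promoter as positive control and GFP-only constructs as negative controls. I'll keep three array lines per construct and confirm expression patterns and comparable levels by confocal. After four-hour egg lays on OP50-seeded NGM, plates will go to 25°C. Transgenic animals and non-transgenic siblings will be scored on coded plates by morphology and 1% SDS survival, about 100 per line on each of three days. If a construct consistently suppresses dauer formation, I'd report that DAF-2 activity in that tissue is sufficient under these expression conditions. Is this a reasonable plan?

I picture an embryo laid during the four-hour window and then moved to 25°C. The plate warms well before it hatches, so the larva meets the restrictive temperature throughout the first larval stage, when the dauer decision begins. Without rescue, an e1370 animal should almost always become a dauer and remain one while kept warm. With rescue, it should grow towards adulthood. A few hours of age difference will not blur those outcomes, and a short spell on the bench during scoring is too brief for recovery.

Could food shortage, pheromone or a slightly cool incubator distort the result? Roughly a hundred larvae on a seeded plate should have ample food, and non-transgenic siblings share the same surroundings, so they would expose any weakening of the mutant phenotype. Could a partly rescued or sick larva be mistaken for a growing one? SDS alone might mislead, because partial dauers can die in it, but morphology distinguishes arrested animals from those developing reproductively. The GFP-only constructs cover effects of the promoters and arrays themselves.

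Next I consider the receptor. Arrays are mosaic and often overexpress, and a promoter can be active outside its intended tissue. Three lines per construct and confocal checks make an array peculiarity or substantial misexpression unlikely, although trace expression can never be wholly excluded. The native promoter construct tests whether the tagged cDNA functions. A rescued neuron or intestinal cell may well signal to the rest of the animal, but that is compatible with sufficiency. Residual mutant receptor elsewhere and unnaturally high expression would matter more if you claimed that the tissue was necessary or was the normal site of action, and you claim neither.

I would go ahead as planned. The larvae experience the restrictive condition at the right time, the two readouts complement each other, and the conclusion is limited to sufficiency under these expression conditions. I am fairly confident that consistent suppression would carry little risk of misleading you.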